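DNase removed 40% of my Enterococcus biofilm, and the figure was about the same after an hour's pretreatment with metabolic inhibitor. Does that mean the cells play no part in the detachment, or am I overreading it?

You're overreading it a little. The result suggests that DNase removal doesn't need much ongoing metabolism, which fits the enzyme simply cutting extracellular DNA that holds the biofilm together. However, autolysins and proteases that the cells have already made can keep working without energy.

The main uncertainty is whether the inhibitor worked. Enterococci get most of their ATP by fermentation, so azide or cyanide may do little, and even an uncoupler can leave glycolysis running. Check ATP in parallel biofilms with a luciferase assay, across a range of doses and exposure times, since an established biofilm may need far more inhibitor than usual and longer than an hour. If ATP remains high, try a glycolytic inhibitor such as iodoacetate in glucose-free buffer, and keep it present during digestion so the cells can't recover.

I'd repeat the comparison on three independent days, with and without inhibitor, giving each condition either DNase or enzyme buffer alone. Include magnesium and calcium, which DNase I needs, and confirm that it still digests purified DNA with the inhibitor present. Calculate removal against each condition's own control, since pretreatment alone may loosen biomass, and put a confidence interval on the difference, because ordinary scatter could hide a modest cellular contribution.

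If ATP falls substantially and removal stays near 40%, you can reasonably write that DNase-mediated detachment was largely independent of metabolic activity under your conditions.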